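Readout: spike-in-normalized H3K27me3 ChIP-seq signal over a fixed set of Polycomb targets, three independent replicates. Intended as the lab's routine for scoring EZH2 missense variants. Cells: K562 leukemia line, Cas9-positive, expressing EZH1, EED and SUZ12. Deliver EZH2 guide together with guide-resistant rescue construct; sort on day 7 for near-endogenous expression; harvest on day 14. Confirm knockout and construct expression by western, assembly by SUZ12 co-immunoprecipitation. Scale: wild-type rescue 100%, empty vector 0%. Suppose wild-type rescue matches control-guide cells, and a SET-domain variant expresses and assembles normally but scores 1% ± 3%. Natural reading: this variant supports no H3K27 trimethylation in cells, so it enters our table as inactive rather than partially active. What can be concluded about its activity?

The score measures the difference between cells carrying the variant and cells carrying empty vector. Interpreting it as catalytic activity requires all other sources of H3K27me3 to be equal in the two.

Several possible problems are already covered. Spike-in normalization preserves global changes, wild-type rescue shows that the construct and schedule can support normal methylation, and normal expression and assembly exclude a missing protein. Two weeks of K562 division should also dilute inherited marks extensively.

The remaining source is EZH1. In empty-vector cells, it has access to EED and SUZ12 without competition from EZH2, and can maintain some H3K27me3, particularly at Polycomb targets. Zero on this scale therefore includes whatever EZH1 contributes. A variant that assembles normally competes for those same partners and for sites on chromatin, so it may reduce that contribution. A completely inactive variant could then score below zero.

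For illustration, let wild-type signal be 100 raw units and empty-vector signal be 20. If an assembling variant reduces the EZH1 contribution to 5, an inactive protein scores (5 − 20)/80, or about −19%. A variant supplying 16 units of its own brings the total to 21 and scores about 1%. Alternatively, if EZH1 contributes little or is not displaced, 1% indicates essentially no activity. Neither the ±3% precision nor the co-immunoprecipitation separates these cases.

The supported conclusion is that the variant gives no net rescue above empty vector at these targets, with partial activity still possible. It should be entered that way until compared with a known catalytically dead, normally assembling EZH2 at matched expression. A score above that control would support partial activity, while a matching score would justify an entry of no detectable activity.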